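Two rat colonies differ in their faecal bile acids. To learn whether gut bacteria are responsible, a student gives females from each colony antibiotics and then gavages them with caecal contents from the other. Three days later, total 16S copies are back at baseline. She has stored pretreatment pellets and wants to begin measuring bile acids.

**Do the counts confirm the exchange?**

No. Survivors can restore bacterial load unaided. She should sequence for donor and native variants, including untreated and antibiotics-only controls.

**How could she get donor-like communities sooner?**

She could house each recipient with one untreated female donor. Depleted Jackson mice resemble Taconic cagemates in about a day, whereas gavage takes about a week. Rat timings need checking by repeated sampling.

**Does success one way guarantee the reverse?**

No. One direction can fail despite antibiotics, and co-housing is not a proven remedy. She should pilot each for four weeks.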